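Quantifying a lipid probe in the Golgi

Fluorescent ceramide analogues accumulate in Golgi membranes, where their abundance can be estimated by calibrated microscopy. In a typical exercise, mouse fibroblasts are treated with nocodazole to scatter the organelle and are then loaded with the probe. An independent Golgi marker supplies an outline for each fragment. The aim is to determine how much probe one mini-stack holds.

A fragment may contain two stacks. Where half do, as seems to occur in endothelial cells, averaging over fragments overstates the amount per stack by about 50%.

Instead, divide each fragment's deconvolved length by the length of one stack, and round to the nearest whole number, with a minimum of one. Divide the total probe in these fragments by the sum of those numbers.

Evidence across laboratories is mixed. Treat the endothelial unit length of 0.6 μm as provisional, and check both length and pairing in fibroblasts by electron microscopy.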